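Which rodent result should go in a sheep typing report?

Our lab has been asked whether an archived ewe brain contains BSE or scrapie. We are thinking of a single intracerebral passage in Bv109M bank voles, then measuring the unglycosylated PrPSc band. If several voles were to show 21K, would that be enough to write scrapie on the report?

Compare one homogenate across ovine ARQ, ovine VRQ and bovine PrP mice. Voles give both 19K and 21K from sheep BSE, so 21K cannot exclude it.

Multiply each line's fraction positive by its mean-survival score: 1.00 under 200 days, then 0.83, 0.67, 0.50 and 0.33 per successive 100 days, and 0.17 from 600.

Experimental goat BSE scores about 0.5 or more lower in VRQ than in both others. That gap is unproven for sheep, so first check it against your sheep BSE and scrapie references. Report scrapie only if a validated profile and individual blots both support it.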